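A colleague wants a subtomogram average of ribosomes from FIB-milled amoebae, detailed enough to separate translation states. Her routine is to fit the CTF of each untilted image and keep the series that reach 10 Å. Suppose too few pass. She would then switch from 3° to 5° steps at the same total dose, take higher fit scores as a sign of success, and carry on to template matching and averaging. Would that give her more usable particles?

The change works against her. In untilted images of amoeba lamellae, extra dose between about 1 and 9 e⁻/Å² raises the confidence score while fit resolution stays roughly where it was. She would see better scores with about as many series missing her cutoff. Meanwhile, at fixed total dose, 5° steps give larger alignment residuals and poorer ribosome template matching than 3° steps, which harms the picking that her average depends on.

What her routine leaves out is local thickness. Thinner areas fit further, although thickness explains only part of the spread. She can assess this with the series she already holds. She should fit each motion-corrected image at effective zero tilt, allowing for pretilt, and list score and resolution separately. After patch-tracking alignment and reconstruction, she should measure thickness in IMOD and plot resolution against it for series of similar dose and defocus.

She should expect the passing series to gather toward the thin end. Her next session should go to areas of that thickness, collected in 3° steps at about 3.2 e⁻/Å² per image.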